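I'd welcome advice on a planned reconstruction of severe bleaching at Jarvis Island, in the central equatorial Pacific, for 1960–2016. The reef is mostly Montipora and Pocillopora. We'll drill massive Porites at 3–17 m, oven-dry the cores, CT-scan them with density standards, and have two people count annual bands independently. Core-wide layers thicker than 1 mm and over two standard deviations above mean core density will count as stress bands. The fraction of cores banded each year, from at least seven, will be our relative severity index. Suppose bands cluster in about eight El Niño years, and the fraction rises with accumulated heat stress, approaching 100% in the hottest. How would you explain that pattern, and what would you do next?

El Niño weakens the upwelling that cools Jarvis. Prolonged heat bleaches Porites, depletes its reserves and slows extension, concentrating calcification into a thin, dense layer. Greater heat stress pushes more colonies past that point.

Frequent bands could inflate the density threshold and hide events. However, growth of roughly 10–15 mm a year gives 600–850 mm of skeleton, of which eight bands of roughly 2–3 mm occupy only 2–4%. That should leave pronounced bands detectable.

Porites might also misrepresent a reef dominated by the more sensitive Montipora and Pocillopora. A relative index, though, requires only that worse years for Porites are worse years for its neighbours. Differing tolerance could hide mild events, but is unlikely to reverse the ranking of severe ones under shared heating, and the rise with heat stress supports this.

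Finally, the index has limited range. Seven cores give steps of about 14 percentage points, and events near 100% cannot be separated. This limits ranking among the worst years without creating the trend.

The likeliest explanation is therefore recurrent El Niño bleaching, with about eight episodes whose severity increased with accumulated heat. The next step is to compare the index with available bleaching and coral-cover surveys, especially for 2015–16, and fit band probability against degree heating weeks over the satellite era. Cross-dated growth interruptions, mortality scars and recovery of extension can then help distinguish the worst events, while longer temperature records allow the relationship to be tested back to 1960.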